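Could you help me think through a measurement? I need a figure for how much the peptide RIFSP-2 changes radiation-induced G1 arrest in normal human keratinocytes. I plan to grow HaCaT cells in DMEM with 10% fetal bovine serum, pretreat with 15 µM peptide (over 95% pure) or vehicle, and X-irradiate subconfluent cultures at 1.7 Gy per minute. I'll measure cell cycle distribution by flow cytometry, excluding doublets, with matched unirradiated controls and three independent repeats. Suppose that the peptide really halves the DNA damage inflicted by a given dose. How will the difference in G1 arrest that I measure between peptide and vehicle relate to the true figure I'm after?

Your measured difference will probably be close to zero and will underestimate the effect in normal keratinocytes, with no dependable factor for converting between them.

Sustained G1 arrest after irradiation depends on p53 inducing p21, which inhibits the kinases that drive entry into S phase. HaCaT cells carry mutations in both p53 alleles, H179Y and R282Q. That might be tolerable for measuring initial DNA breaks, but here it disables the very response you want to quantify. Vehicle-treated cells will show little G1 arrest, so halving their damage leaves little arrest to relieve.

They will instead accumulate mainly in G2/M. If the peptide lessens that block, the G1 percentage could even be higher with peptide, misleadingly suggesting more G1 arrest. Your controls and repeats cannot restore the missing checkpoint.

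Use early-passage primary keratinocytes, confirm p21 induction, and add EdU labelling to measure S-phase entry. Test several radiation doses, because arrest can saturate and half the damage need not mean half the arrest.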